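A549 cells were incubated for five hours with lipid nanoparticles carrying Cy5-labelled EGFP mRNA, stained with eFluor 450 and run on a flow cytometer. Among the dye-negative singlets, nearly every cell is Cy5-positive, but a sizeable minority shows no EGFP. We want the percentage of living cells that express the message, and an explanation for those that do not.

Start from what enters the gate. Within hours, the particles can damage a fraction d of singlets. These cells lose forward scatter and keep nearly normal Cy5, but make almost no EGFP.

Suppose the dye removes damaged cells amounting to a fraction e of singlets. Then d − e remain among 1 − e accepted cells, so their share of the "live" gate is h = (d − e)/(1 − e). If healthy cells express with frequency p, you observe about p(1 − h).

Ordinary gating assumes e = d, yet eFluor 450 can miss about half. For illustration, d = 0.30 and e = 0.15 give h ≈ 0.18, all resembling delayed expression or failed endosomal escape. Evidence for that miss rate covers only one cell line and dilution, so measure your own.

Back-gate Cy5-positive, EGFP-negative cells onto forward and side scatter beside untreated cells. Stain an unfixed aliquot with propidium iodide (5 µg/mL) and titrated Annexin V in calcium-containing buffer, which flags essentially all the damaged population. Calculate p from stain-negative cells in the main cloud, and report the damaged fraction separately. Consider delay or poor escape only for healthy non-expressers.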